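A crystallographer who uses a kinase to phosphorylate a peptide naturally assumes that the intended site is what binds its partner protein. Yet the linker tethering the two can bind instead, backwards, probably because it too gets phosphorylated. A preparation step can thus create something that passes for the object of study.

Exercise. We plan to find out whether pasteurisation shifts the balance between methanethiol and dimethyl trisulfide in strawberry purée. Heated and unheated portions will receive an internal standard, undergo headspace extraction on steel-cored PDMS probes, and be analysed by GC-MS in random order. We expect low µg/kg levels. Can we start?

Solution. Extraction, like the kinase, is trusted to do one job but may alter whatever is susceptible. Methanethiol corresponds to the linker, and extra trisulfide to the misleading bound form. If steel oxidises the thiol, which is unproven, both portions will look too rich in trisulfide, and thiol released by heating could be recorded as trisulfide formation.

Steel-cored probes can miss methanethiol altogether, and a carbon-containing coating is no guarantee. Since experience varies between laboratories, first add methanethiol alone at 10 µg/kg and see which peaks rise. If the thiol responds poorly or polysulfides grow, suspend a thin extraction film and one glass-jacketed PDMS stir bar over unstirred purée for 150 minutes at 40 °C. Desorb them together, and repeat the spike test.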